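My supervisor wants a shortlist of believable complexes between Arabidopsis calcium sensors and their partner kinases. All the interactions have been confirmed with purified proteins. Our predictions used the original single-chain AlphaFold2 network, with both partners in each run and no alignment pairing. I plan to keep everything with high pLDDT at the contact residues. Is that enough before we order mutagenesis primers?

That would catch the near-perfect models, but you could lose moderately accurate ones that are quite usable. Contact-residue pLDDT is only marginally better than pTM at telling those from failures. The interaction energy between the chains generally does better, likely because failed predictions tend to leave the partners scarcely touching.

Put everything through FastRelax so that clashes cannot swamp the score. Tether backbone and side chains to their starting positions without ramping, include the input rotamers plus -ex1 and -ex2, and permit hydrogen optimisation and His/Asn/Gln flips. Get the cross-interface energy from Rosetta InterfaceAnalyzer with REF15, and shortlist models at about −16 units or lower.

Your measure then becomes a second opinion. An average above roughly 84, over residues within 4 Å of the other chain, raises a model's priority, while a middling value alone should not exclude it.

Experience elsewhere is mixed, and the cutoff shifts with interface size and protocol. Before ordering, run comparable complexes of known structure through both filters and see which recovers the correct poses.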